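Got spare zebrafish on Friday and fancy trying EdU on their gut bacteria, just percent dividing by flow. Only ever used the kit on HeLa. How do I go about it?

I'd label the gut contents ex vivo and treat Friday as a pilot. The click chemistry is familiar, but bacteria need harder spins and different cytometer settings.

1. Euthanize under your approved protocol and pool guts from three to five adults, ideally fed that morning.
2. Disrupt gently in 1 mL PBS, spin at 100 to 200 g for a minute and pass the supernatant through a 40 µm strainer.
3. Dilute into tenth-strength tryptic soy broth with 20 µM EdU for one to two hours at 28°C. Keep oxygen low if possible, as Cetobacterium is often abundant.
4. Fix in 2 to 4% formaldehyde for 20 minutes, wash and permeabilize in cold 50% ethanol, because the kit's saponin may not suffice. Pellet at 8,000 g for five minutes. You can pause here at -20°C.
5. Wash, click for 30 minutes, wash three times and add SYBR Green, assuming a far-red azide. With a green azide, use DAPI.
6. Run slowly on log scales, triggering on the DNA stain and excluding the much brighter host nuclei.

Set the gate on a clicked no-EdU sample, and include a fixed-before-EdU control and growing E. coli as a positive. If E. coli works but the gut sample doesn't, try four hours. If debris swamps everything, count by microscopy.

Report the result as percent EdU-positive, since some dividing species won't take it up.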